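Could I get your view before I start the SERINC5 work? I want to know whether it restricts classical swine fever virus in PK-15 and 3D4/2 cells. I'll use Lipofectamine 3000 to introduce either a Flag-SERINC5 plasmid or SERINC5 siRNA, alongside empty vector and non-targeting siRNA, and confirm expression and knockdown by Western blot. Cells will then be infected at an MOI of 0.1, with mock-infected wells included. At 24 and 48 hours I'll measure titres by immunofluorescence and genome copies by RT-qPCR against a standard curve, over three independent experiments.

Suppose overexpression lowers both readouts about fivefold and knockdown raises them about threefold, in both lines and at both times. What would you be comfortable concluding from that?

At an MOI of 0.1, most cells start uninfected, so yield at 24 and 48 hours reflects both production and spread. Titration counts infectious virus, while RT-qPCR counts genomes whether or not they are infectious. The plasmid and siRNA push SERINC5 in opposite directions, each against a control that has had the same lipid and the same kind of nucleic acid.

Yield also depends on having healthy cells, so I would ask whether changing SERINC5 could simply be making them better or worse hosts. Overloading cells with a membrane protein can stress them, but explaining a fivefold fall would take substantial cell loss or metabolic impairment, which would usually be apparent in the mock-infected wells. And damage from knockdown would generally lower yield of this largely non-cytopathic virus, whereas you would be seeing a rise. For growth to explain that, silenced wells would need something like three times as many cells by the first harvest, with the advantage then staying about the same, in both a kidney line and a macrophage line. That is far-fetched for cells that double roughly daily and are approaching confluence. General cell health is a poor explanation for the whole pattern.

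So, with the Westerns confirming the manipulations and the three experiments agreeing, I would be comfortable concluding that SERINC5 restricts classical swine fever virus in PK-15 and 3D4/2 cells. The knockdown is especially informative, because it shows that the normal amount of protein already limits the virus, while overexpression shows that more gives further protection.

Because titres and genome copies move together, there is no sign of a large change in infectivity per genome, though these measurements don't identify which step of the cycle is affected. That would be the next project. I would go ahead with this one as planned.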